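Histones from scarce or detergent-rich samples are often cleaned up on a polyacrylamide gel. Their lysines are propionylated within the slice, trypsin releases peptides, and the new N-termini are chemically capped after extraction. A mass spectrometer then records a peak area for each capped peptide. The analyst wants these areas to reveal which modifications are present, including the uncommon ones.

If a fraction f of N molecules reacts, the capped signal scales with fN. Detecting small N therefore requires high f. Conversion depends on reagent concentration and time, and phenyl isocyanate concentration in mM is roughly 92 × stock percentage × added volume ÷ total volume. Adding 3 µl of 1% stock to 10 µl of buffered peptides gives 21 mM, which under-labels gel extracts in an hour. If carryover consumes reagent, an untested possibility, waiting cannot replace it. Hence raise both factors: use 3 µl of fresh 5% (v/v) stock in acetonitrile, giving about 105 mM, for 90 minutes at 37 °C. Dispense it in a fume hood, and verify these empirical settings by looking for uncapped peaks.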